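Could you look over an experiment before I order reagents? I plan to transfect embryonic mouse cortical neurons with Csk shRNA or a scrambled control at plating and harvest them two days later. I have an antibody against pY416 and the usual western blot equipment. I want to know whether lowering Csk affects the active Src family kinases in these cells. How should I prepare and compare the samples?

Collect a surface-protein pull-down as well as whole lysate. In these neurons, Csk knockdown barely moves whole-lysate pY416, yet it increases the share that co-purifies with surface proteins. Lysate alone could persuade you that nothing happened.

1. Label intact, paired cultures with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C. Quench twice with 50 mM glycine in PBS.
2. Lyse in 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. Leave out SDS, because the kinases must stay attached to the labeled proteins.
3. After an hour on ice, sonicate and spin at 5,000 × g for five minutes at 4°C. Save some supernatant as input.
4. Incubate the remainder with 1% streptavidin-Sepharose slurry for an hour at 4°C. Wash with 50 mM Tris, 150 mM NaCl and 2 M urea.
5. Blot both fractions for pY416 on one membrane.

Keep labeling, capture and loaded proportions equal. Compare pull-down divided by input between conditions, and report both signals beside that ratio.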